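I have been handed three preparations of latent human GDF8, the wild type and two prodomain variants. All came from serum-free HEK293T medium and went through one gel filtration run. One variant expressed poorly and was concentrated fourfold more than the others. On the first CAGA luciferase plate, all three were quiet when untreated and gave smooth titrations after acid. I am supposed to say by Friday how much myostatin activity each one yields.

Could anything besides GDF8 give me that plate? Yes, because the reporter also sees TGFβ and activins, and gel filtration leaves host proteins behind. A latent contaminant would stay quiet until acidified and then titrate nicely. My standard curve would count it as myostatin, and the weak variant is most at risk. Latent TGFβ is only a suspect, and the evidence is thin, so I need to measure the background in each preparation.

First I will take empty-vector medium through the same purification, with the same starting volume and fractions. I need a mock at each concentration factor. Samples, mocks and buffer get one hour at pH 2.5 and then neutralization, with untreated aliquots set aside.

The decisive step is assaying everything at non-saturating dilutions with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11. Follistatin or a receptor kinase inhibitor could remove background too. I must see GASP1 silence a comparable dose of mature GDF8.

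Since the curve bends, I will convert each response to GDF8 equivalents before calculating:

Specific activity = (equivalents without GASP1 − equivalents with GASP1) × dilution factor.

That assumes the activities add, so I want agreement between dilutions and recovery of standard spiked into activated mock. Whatever survives GASP1 should resemble the matching activated mock. If the mock signals and the buffer does not, I am probably looking at material from the medium. If background dominates the weak variant, it needs more purification before it gets a number.

I also want confirmation without acid. On Wednesday I will transfect reporter cells with the tolloid protease TLL2, and on Thursday I will add the latent complexes, including mock, GASP1 and no-TLL2 controls. I am looking for a signal that needs TLL2 and disappears with GASP1, although its size may differ from the acid result.

Friday's table will say "GASP1-sensitive activity in mature GDF8 equivalents." I cannot call it mass released, because active ligand can stay on its prodomain.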